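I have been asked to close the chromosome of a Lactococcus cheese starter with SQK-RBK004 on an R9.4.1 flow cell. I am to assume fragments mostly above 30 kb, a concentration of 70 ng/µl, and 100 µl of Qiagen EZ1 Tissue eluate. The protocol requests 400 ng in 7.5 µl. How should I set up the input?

Shearing is the obvious worry, but 30 kb is ample. What concerns me is that a largely undiluted extract would enter a sensitive reaction, where its other ingredients could mute the response. Pooling seawater extracts does something similar: negatively charged surfactants hide positively charged ones from a dye, despite the extra material. My 400 ng would bring 5.7 µl of buffer to the transposase, so I could lose reads and blame the strain.

More than 2 µl of EZ1 eluate reportedly inhibits this preparation, perhaps because of azide, and I suspect a buffer effect would cross species. I will use 2 µl plus 5.5 µl of water, giving 140 ng without cleanup. About 125 ng can close a Salmonella chromosome, but this genome has its own repeats, so I will aim for 50× coverage and check closure.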